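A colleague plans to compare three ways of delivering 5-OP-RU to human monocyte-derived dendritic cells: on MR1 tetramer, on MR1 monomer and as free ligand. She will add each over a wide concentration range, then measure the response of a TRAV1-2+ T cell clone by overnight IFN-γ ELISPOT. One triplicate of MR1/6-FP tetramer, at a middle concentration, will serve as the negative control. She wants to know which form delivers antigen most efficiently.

That triplicate cannot vouch for the top of her curve. Although silent when plate-bound, MR1/6-FP tetramer elicits IFN-γ at high concentrations with dendritic cells. The evidence is qualitative and limited to one clone, so she should test her own clone and dendritic cells together. She needs 6-FP tetramer at every planned dose, beside matched 5-OP-RU tetramer and reagent-free wells. The monomer needs the same check, since its behavior is unsettled. If a control climbs, lowering the dose is the first, unproven, thing to try. She should compare delivery only where 5-OP-RU stimulates and the matched controls remain at background.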